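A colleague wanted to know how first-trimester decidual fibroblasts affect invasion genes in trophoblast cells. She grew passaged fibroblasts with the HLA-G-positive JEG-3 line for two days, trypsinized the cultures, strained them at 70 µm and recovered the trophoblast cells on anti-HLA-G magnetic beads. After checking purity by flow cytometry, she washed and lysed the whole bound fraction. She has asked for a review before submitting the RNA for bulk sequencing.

Her preparation is appropriate. HLA-G eluates need microscopic inspection and size separation when they come from digested first-trimester villi, whose syncytial covering breaks into multinucleated, weakly HLA-G-positive fragments that follow extravillous trophoblasts onto the column. Her starting material was a cell line grown with passaged fibroblasts, so there was no villous syncytium to break up. Picking or finer straining would only cost cells and time. She has already checked the selection by flow cytometry and was right to lyse the whole fraction. She should submit the RNA as planned.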